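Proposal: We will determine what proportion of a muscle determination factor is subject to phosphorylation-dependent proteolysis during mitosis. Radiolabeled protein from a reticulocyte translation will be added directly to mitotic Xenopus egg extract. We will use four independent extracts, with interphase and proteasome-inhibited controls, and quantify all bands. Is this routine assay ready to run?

Review: Every arm receives material from the same catalytically active mixture, and none tests what that mixture does to it. Products of such a step can pass for real biology. In plant bZIP60 splicing assays, PCR itself produces a spliced-size peak, probably because of template hairpins, and ordinary blanks miss it.

Your controls would likewise miss phosphorylation by the reticulocyte lysate. This can accelerate conversion in mitotic extract to a hyperphosphorylated species that is spared from proteolysis. The evidence covers only one muscle factor, but your proportion could be too low in all four extracts.

Please add one arm before starting. Treat part of each translation with alkaline phosphatase on agarose for 30 minutes at 37°C, and remove the beads on a desalting spin column. Desalt the untreated part too, and assay them together with equal lysate volumes. A smaller final residue after treatment would indicate the bias. If the curves coincide, you can drop the extra arm.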